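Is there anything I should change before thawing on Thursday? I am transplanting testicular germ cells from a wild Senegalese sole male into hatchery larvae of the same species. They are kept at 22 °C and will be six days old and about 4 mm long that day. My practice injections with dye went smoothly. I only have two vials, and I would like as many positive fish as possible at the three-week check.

Leave the vials frozen until about Monday, day 10, when metamorphosis should be beginning. Very young hosts seem attractive because their immunity is immature, but Thursday could cost you over half your positives. Expect cells to lodge in about a quarter of larvae injected at onset, versus a tenth or so at best well before or after it. Look at the fish daily, and inject when they are near 5.2 mm with early eye migration, before they settle. The exact peak is uncertain, so note their stage alongside your results.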